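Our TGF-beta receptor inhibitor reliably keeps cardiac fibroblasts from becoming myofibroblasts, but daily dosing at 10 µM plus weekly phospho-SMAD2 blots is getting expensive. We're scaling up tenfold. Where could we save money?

The blots are probably your easiest saving. Once the treatment is validated, check phospho-SMAD2 only for a new drug lot, cell isolate or protocol change. Between those, watch morphology and stain a few spare wells for alpha-smooth muscle actin, keeping frozen lysates in case something drifts.

Next, test whether you need that much drug. Compare 1, 3 and 10 µM, given daily or only at medium changes every two to three days, alongside vehicle. Common inhibitors such as SB431542 generally last that long in culture. Check phospho-SMAD2 just before the next dose, when inhibition is weakest, and alpha-smooth muscle actin after two passages. Choose a regimen with some margin above failure. Moving to 3 µM every other day would cut drug use by 85%, and save medium if you currently change it daily.

Buy powder in bulk from one lot, which is usually much cheaper than small vials or ready-made solutions, and freeze single-use 10 mM aliquots in DMSO. If you use SB431542 and can't lower the dose, price up the more potent A83-01 at 0.5 to 1 µM, validating it side by side.

Confirm the cheaper regimen in one full-size vessel before switching everything, and bank early-passage cells first, since myofibroblast conversion is hard to reverse.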